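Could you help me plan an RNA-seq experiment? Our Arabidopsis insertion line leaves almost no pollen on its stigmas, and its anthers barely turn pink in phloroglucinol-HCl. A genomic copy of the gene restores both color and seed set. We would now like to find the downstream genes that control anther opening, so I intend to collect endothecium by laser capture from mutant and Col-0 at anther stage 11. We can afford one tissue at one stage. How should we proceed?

Pale anthers arise when there are few coniferaldehyde residues for phloroglucinol to react with, which can happen even in a well-lignified wall. Bare stigmas arise when pollen is either trapped or missing. Your anthers could therefore be lignified and opening on time while their pollen aborts, in which case you would be sequencing to explain an opening defect that does not exist. The rescue cannot exclude this, because one gene can affect color and fertility separately.

Before choosing a tissue, compare the line with Col-0 in at least three biological replicates. The first two steps matter most.

1. Section buds and fresh flowers across anther stages 11 to 13 and stain with toluidine blue. The septum should be open at stage 12 and the stomium at stage 13. Follow the pollen throughout, since it can look plentiful at stage 11 and then disappear.
2. Put intact anthers in Alexander stain. Grains with cytoplasm turn purple, and aborted ones leave collapsed green walls.
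3. Check surviving grains for three nuclei with DAPI, and test their germination in vitro.
4. Image cleared anthers by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with fixed settings. Retained endothecium fluorescence suggests altered lignin composition, subject to chemical confirmation. Lost fluorescence supports reduced deposition.
5. Pollinate mutant pistils with Col-0 to check for a female defect. Cross heterozygotes with Col-0 in both directions, looking for fewer than 50% heterozygous progeny as evidence of a gametophytic effect.

If the anthers stay shut or open late with pollen inside, the endothecium is a reasonable target. If they open on schedule around collapsed grains, sample developing pollen or whole anthers just before the first visible damage, and treat the staining as a separate trait. How often pale mutants fall into this second group is unknown, so let your sections decide.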